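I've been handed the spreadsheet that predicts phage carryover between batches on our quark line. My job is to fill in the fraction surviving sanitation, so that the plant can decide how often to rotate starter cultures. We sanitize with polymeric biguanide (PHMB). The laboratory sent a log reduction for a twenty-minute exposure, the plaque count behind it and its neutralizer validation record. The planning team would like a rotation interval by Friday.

Before anything else, I need titers from several contact times and dilutions laid side by side. PHMB can pull intact phages into aggregates, each yielding just one plaque. If these held a hundred particles apiece, my surviving fraction could be a hundred times too small. The validation record doesn't help, because that phage only encountered sanitizer that was already quenched.

I'll request three runs sampled at 0, 2, 10, 20 and 30 minutes, with tenfold dilutions plated past the expected blank. For neighboring, equally plated dilutions totaling N plaques, I expect about N/11 on the weaker, with a standard deviation of 0.29√N. I also expect no rise over time beyond the water control's scatter.

If either expectation keeps failing, I have no kill figure to enter. I'll treat the highest well-supported titer at twenty minutes or later as a floor on survival, which can't justify slower rotation. If both hold, I'll label the input a reduction in plaque-forming units, since stable aggregates could pass. The size of this bias isn't established, so I can't correct for it. Electron microscopy could show me whether our phage is clustered or broken.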